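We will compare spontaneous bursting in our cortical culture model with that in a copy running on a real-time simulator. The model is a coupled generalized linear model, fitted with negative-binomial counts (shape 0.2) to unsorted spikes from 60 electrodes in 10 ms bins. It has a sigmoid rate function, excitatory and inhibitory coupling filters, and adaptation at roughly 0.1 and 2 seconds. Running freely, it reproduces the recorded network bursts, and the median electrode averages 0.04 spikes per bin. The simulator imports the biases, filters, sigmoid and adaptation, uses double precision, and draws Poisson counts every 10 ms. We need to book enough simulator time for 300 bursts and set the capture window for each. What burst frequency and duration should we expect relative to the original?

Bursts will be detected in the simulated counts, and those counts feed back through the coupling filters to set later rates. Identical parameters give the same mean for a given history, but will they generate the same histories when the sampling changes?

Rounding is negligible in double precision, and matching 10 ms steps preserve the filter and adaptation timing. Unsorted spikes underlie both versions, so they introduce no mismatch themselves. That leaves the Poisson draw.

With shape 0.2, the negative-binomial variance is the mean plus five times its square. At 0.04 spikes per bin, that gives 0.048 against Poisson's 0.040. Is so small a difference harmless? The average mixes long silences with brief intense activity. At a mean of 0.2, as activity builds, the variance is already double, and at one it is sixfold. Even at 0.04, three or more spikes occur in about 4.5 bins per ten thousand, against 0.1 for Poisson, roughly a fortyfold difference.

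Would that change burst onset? It might if single clumps start bursts, but much less if onset depends on input pooled across many electrodes and bins. The description does not tell me which. What about inside a burst, where the distributions differ most? At a mean of one, the original leaves 70 percent of bins empty, against 37 percent for Poisson. Near the sigmoid's ceiling, large counts add little drive, while runs of zeros can collapse it. Steadier sampling should therefore stabilise the active state.

Which effect prevails has to be learned by running models like this, and cannot be read from these numbers. With parameters unchanged, Poisson sampling tends to give frequent, prolonged bursts even with adaptation, so the noise seems mainly to end them. The support for this is qualitative and narrow.

I expect bursts to stay frequent and last longer, with moderate confidence and no reliable factor. I would plan an ordinary booking with wider capture windows, fixing both from a short run of the original code with Poisson draws.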